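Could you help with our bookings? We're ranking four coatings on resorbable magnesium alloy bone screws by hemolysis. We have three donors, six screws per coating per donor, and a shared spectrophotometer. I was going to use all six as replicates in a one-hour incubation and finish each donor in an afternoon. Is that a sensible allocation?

All your replicates share one early stopping point, while the metal goes on corroding. Replication cannot distinguish an absent effect from one that hasn't arrived. Similarly, certain Toxoplasma mutants survive drug treatment but grow so sluggishly that the normal counting day records them as killed.

You could therefore get precise, low values and miss the best coating. I only suspect this for your alloy, but reactive ceramic scaffolds can tie near zero after an hour and separate widely by 24 hours, probably as the medium keeps changing.

Divide each six into three for 1 hour and three for 24, and book the instrument on consecutive days. Both sets need their own saline and water-lysed controls, plus extra screws for cell-free blanks. Report both readings and rank on the second.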